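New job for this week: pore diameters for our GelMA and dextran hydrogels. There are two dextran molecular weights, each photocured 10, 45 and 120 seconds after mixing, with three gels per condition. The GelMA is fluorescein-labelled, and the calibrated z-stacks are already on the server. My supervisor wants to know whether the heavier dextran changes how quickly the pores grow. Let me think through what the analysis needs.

Normally I'd threshold and take each pore voxel's distance to the nearest GelMA, but that undersizes any pore that has captured a GelMA droplet while growing. Rethresholding won't help, since the droplet really is GelMA. Should this happen with just one dextran, it would pass for slower growth.

So I need to browse every condition, especially at 120 seconds, find matrix components wholly surrounded by pore in 3D, and relabel them as pore in a duplicate mask before recomputing. Filling is unproven, so I'll also measure across pores manually, ignoring droplets, in affected and clean stacks.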